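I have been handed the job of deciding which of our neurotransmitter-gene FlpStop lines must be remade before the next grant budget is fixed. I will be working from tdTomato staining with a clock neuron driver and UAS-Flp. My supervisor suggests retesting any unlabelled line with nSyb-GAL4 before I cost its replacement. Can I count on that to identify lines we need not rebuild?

Yes, any line giving Flp-dependent red neurons with nSyb can invert and report. Without that cross I might pay to remake working alleles. Gad1 and VGlut insertions are dark in adult Mi1 yet label many other neurons, and I cannot assume clock neurons are exempt.

I will cross each unlabelled line to nSyb-GAL4 with UAS-Flp and stain 5–7 days after eclosion, alongside no-Flp controls. A second dark result would settle nothing. Lines that turn red come off the rebuild list, and the others get cassette PCR before I budget for replacements.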